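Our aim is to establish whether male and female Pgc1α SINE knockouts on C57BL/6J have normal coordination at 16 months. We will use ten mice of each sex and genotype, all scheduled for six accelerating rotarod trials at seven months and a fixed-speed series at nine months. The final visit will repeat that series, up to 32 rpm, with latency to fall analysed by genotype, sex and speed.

The conclusion will also rest on two additional trials at the final visit, each lasting at most 300 seconds, on a rod turning at 10 rpm and reversing approximately every 15 seconds. Each animal's mean latency will be analysed by genotype and sex.

This outcome is required because experienced knockouts of both sexes equal similarly practised controls throughout the fixed-speed range, whereas an unfamiliar reversing rod reveals impairment in this line beyond a year of age.

A fixed-speed null will be reported together with both earlier testing rounds. Shorter reversal latencies will be reported as a motor deficit, regardless of that null.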